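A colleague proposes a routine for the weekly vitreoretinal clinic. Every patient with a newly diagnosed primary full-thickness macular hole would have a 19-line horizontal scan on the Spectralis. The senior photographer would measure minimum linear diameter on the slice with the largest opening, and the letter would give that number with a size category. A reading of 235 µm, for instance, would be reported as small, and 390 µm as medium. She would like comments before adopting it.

These numbers would come from parallel cuts with unsampled retina between them. Such cuts likely miss the middle of some holes and the long axis of oval ones. The resulting diameters average about 50 µm less than radial ones, however senior the photographer, and approximately one patient in five would receive a different category. Both of her example readings lie close enough below the 250 and 400 µm cutoffs to move up.

I recommend adding 24 radial cuts, positioned by hand so that they cross at the center of the hole. The photographer should take the cut displaying the greatest width and measure where its edges come closest, along a line parallel to the pigment epithelium that avoids any operculum.

The horizontal figure remains the one to quote for a protocol or guideline built on it. If it is the only figure available, the letter should give it unaltered and describe a hole just under a cutoff as possibly larger.

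With that change, she should adopt the routine, reporting the radial diameter and naming the scan mode in each letter.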